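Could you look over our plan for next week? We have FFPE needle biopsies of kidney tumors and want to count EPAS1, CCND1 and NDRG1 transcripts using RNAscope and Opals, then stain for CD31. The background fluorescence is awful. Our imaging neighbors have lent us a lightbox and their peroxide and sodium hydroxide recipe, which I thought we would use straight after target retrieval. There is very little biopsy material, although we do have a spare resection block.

Please move that treatment to just after AMP3. Straight after retrieval, the alkali probably breaks down your target RNA, and you should expect undercounts. Once built, the amplification trees survive well enough to score, and there is still no HRP or Opal to harm.

1. Pretreat as normal, including the kit's peroxide block, then hybridize and complete AMP1 through AMP3.
2. Rinse in PBS and submerge the slides flat in newly prepared 4.5% hydrogen peroxide with 24 mM sodium hydroxide in PBS. Give them 30 minutes over white light in a clear dish.
3. Flush generously with sterile deionized water followed by wash buffer, as carryover could inhibit HRP.
4. Take each channel through HRP, Opal and blocker. Finish with CD31, counterstain and mounting.

The timing rests on limited observation, so rehearse on your resection block. Stain serial sections for PPIB and dapB, with and without step 2, and keep the camera settings constant. Commit the biopsies once background drops, PPIB holds and dapB stays clean. If PPIB suffers, shorten step 2 without moving it.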